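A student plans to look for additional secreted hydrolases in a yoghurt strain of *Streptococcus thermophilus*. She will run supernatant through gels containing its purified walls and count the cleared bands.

**1. What could she overlook?**

She could miss an active enzyme. In *Enterococcus faecalis* JH2-2, AtlE escapes detection on parental walls but clears autoclaved, poorly cross-linked cells.

**2. Must weakening be responsible?**

No. Preparation and renaturation might explain it, and any benefit in her species needs checking.

**3. What should she try?**

She should compare autoclaved parental and poorly cross-linked cells, ideally from her strain, renaturing for 72 hours. Acid stripping aids some enzymes in suspension but abolishes AtlE digestion, so she should run each substrate both stripped and unstripped.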